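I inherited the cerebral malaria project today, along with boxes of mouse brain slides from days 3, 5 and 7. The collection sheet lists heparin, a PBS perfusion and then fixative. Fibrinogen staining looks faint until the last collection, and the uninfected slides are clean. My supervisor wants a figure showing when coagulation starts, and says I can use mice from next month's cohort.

Above all, I need to watch the early vessels in living mice that have had no heparin. The first coagula in this model are mobile and fleeting, and our collection routine would probably rinse them out. Faint slides therefore cannot tell me that nothing was happening. The clean controls don't help, since they had little to lose.

I'll book the two-photon microscope for infected and uninfected animals, starting on day 3. They need fluorescent fibrinogen 48 and 24 hours ahead, plus Evans blue to show plasma. Through thinned skull, I'll cover four to six sites and take 15–45-minute movies, keeping separate counts of travelling bright clumps, fixed plugs and dark stretches without flow. If day 3 already exceeds controls across mice, I must go earlier.

Am I sure the flush is responsible? No, that hasn't been shown directly, and turnover or too few animals could also hide an early rise. Perfusing and staining the imaged brains will at least tell me whether sections miss what I saw.

My figure will mark first coagula in superficial cortex and, separately, first deposits that withstand perfusion.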